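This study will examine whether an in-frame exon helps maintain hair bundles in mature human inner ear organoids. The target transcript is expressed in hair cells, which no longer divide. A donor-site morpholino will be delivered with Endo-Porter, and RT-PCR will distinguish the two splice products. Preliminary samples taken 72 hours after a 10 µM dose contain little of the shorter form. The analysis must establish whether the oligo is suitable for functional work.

**Primary endpoint.** Suitability will be judged on day 28. Skipping can accumulate over weeks in mature retinal organoids, so a 72-hour cutoff could reject a useful oligo. That pattern has limited support, and weekly harvests will test whether it extends to hair cells.

**Comparisons.** Single and weekly doses will each be compared with a control oligo matched for age and schedule. Medium exchanges will be documented. Each replicate will be scored as 100 × skipped / (skipped + full-length). Provisional expectations are approximately a third after single dosing and above half after repeated dosing.

**Decision rules.** The concentration will remain at 10 µM, subject to acceptable lactate dehydrogenase release. Insufficient skipping will first trigger longer follow-up or additional doses, because even a few-fold increase in concentration may be toxic. If the last harvest is highest, the peak will be reported as undetermined.

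**Supporting analyses.** Exon-containing RNA, total RNA, protein and bundle morphology will be measured at the endpoint. Assigning a defect to the exon will require comparison with knockdown of every isoform.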